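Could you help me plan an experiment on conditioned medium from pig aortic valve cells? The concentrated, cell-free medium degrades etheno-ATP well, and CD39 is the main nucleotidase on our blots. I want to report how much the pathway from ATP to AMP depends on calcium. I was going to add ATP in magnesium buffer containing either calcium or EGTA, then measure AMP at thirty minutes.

Your AMP can come through ADP or directly from ATP, so an unchanged yield could conceal a blocked step. Enzymes shed by bladder lamina propria illustrate the danger. Despite prominent CD39, which accepts either ion, EGTA with magnesium accelerates their ATP consumption and halts ADP consumption, leaving ADP elevated and AMP formation normal.

Reports elsewhere vary, so test your own medium. In both buffers, give ATP to one tube and ADP to another, and follow every peak for an hour. Report calcium dependence separately for each substrate's disappearance.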